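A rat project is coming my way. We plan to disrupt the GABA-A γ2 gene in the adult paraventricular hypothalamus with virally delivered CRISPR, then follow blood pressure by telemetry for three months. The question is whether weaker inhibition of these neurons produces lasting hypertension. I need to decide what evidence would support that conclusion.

Most people would confirm reduced inhibitory currents and trust the telemetry. But recordings sample only living cells, and in adult mice, deleting γ2 in this nucleus causes apoptosis by eight weeks and tissue loss by twelve. Whether rats respond similarly is unsettled, so I should start by checking survival. I will reserve animals for NeuN counts and cleaved caspase-3 staining at the recording stage and at three months, alongside control-injected rats. I will attribute any hypertension to altered signaling only if counts stay normal and caspase does not rise.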